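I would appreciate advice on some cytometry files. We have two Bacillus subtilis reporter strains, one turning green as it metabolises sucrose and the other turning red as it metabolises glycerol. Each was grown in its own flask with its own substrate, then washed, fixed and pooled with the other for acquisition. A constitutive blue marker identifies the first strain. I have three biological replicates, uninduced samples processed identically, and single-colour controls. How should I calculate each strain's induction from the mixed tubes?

A standard gated analysis will do. The time to worry about two substrates is when living cells encounter them together. One can then change the uptake or conversion of the other and strengthen its reporter signal, even if it gives no signal alone. Your strains met only after washing and fixation, when metabolism and reporter expression had stopped, so you do not need extra co-fed cultures.

Begin by setting compensation with the single-colour controls. Exclude debris, then gate tightly on single cells. Give this the most attention, because Bacillus chains and clumps register as unusually bright events and may contain both strains.

Separate the strains by the blue marker and take the mean fluorescence of the relevant reporter in each gate. For each replicate, calculate fold induction as F_induced/F_uninduced, and report the three values with their average. Keep instrument settings constant, and use your fixed uninduced samples as the reference, since fixation can alter brightness. Describe each result as that strain's response to its own substrate.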